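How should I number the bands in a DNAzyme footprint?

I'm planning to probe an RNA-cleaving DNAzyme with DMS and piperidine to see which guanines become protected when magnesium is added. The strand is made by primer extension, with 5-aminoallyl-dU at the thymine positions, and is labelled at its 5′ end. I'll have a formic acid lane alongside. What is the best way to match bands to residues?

Assign from the known sequence, allowing A, G and aminoallyl-dU in a ladder made from your modified strand, and G and aminoallyl-dU in the DMS lanes. Enzymatically made aptamer DNA breaks at this analogue in both reactions, so a band shared by the lanes need not be guanine.

Your DNAzyme may behave likewise, though that isn't established. To check, run it beside its thymine version after DMS/piperidine in lithium buffer. Look for extra bands at substituted positions, comparing patterns because mobility can differ. Mark any you find, and score magnesium protection only at guanines.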